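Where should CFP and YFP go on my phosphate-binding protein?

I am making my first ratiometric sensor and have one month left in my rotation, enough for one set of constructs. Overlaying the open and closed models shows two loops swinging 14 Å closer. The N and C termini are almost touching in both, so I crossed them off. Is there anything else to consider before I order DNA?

Best answer: Put the termini back at the top of your list. FRET depends on angle too, which is probably why neighbouring ends can make good sensors without moving apart. Two barrels in your loops, meanwhile, could stop the protein folding or closing. Attach CFP and YFP at the ends with short linkers, and test all combinations of their native and circularly permuted forms. Look for one peak reproducibly rising while the other falls on adding phosphate. The evidence is limited, so keep the loops in reserve in case nothing responds.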